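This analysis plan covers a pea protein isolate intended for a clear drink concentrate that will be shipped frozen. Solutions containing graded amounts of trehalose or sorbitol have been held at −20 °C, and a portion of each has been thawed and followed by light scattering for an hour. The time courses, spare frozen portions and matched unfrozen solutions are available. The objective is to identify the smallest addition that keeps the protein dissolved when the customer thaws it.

The customary endpoint is the dose that stops scattering from rising, but already precipitated protein also passes that test once its particles stop growing. We will therefore regard recovery as unknown until it is measured. Thawed portions will be centrifuged alike, and loss calculated as 1 − A/A₀, where A is supernatant protein absorbance and A₀ is the unfrozen value. Doses will extend well past trace flattening, into hundreds of millimolar if needed. We will select the smallest addition giving zero loss, even if scattering favors the other ingredient.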